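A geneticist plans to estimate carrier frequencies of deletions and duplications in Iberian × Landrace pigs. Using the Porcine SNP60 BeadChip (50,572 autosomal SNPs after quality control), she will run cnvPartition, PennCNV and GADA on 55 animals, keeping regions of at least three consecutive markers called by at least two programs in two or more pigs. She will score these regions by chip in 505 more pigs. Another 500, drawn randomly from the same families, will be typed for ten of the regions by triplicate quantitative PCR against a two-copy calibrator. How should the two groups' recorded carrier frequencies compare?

The chip detects a copy number change through small, noisy shifts at markers roughly 45–50 kb apart. Three consecutive markers typically span around 100 kb, and in a region barely that long, one weak marker can lose a call. Requiring two programs to agree removes false positives but discards more true carriers. Quantitative PCR tests the locus directly, without either requirement.

Missed carriers would matter little if all the regions were long and gave strong signals. However, a region qualifies by being called in just two of 55 pigs, which does not show that it is detected reliably. Duplications and shorter alleles are especially easy to score as normal.

For the same ten regions, the chip group should therefore show lower recorded carrier frequencies overall than the PCR group, although their true frequencies should agree within a few percentage points. The gap will vary by region and could be large. She should type some pigs by both methods, checking borderline PCR results, to estimate chip sensitivity before reporting frequencies.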